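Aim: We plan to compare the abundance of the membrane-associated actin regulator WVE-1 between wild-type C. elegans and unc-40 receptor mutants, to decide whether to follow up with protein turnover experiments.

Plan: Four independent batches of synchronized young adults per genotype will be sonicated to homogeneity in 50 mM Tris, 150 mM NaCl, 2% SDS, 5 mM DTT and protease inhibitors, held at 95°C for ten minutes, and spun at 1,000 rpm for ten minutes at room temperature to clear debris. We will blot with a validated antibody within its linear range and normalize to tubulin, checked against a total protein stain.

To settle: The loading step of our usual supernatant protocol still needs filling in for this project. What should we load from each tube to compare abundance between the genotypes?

WVE-1 associates with membranes and the actin cytoskeleton, so the question for us is whether clearing the lysate could discard some of it. That would matter in a mild extraction, especially if losing UNC-40 shifted the protein between soluble and insoluble pools, because a change in location would then look like a change in abundance.

Our conditions make that very unlikely. Sonication to homogeneity breaks open the cuticle, and 2% SDS with DTT at 95°C dissolves membranes and takes apart both actin filaments and the WAVE complex. A spin at 1,000 rpm is also far too gentle to bring down small membrane fragments or protein complexes, and at room temperature the SDS stays in solution. We expect the pellet to be mostly cuticle scraps and other coarse debris, leaving a supernatant that is effectively a whole-worm lysate. Boiling can aggregate proteins with many transmembrane segments, but WVE-1 is a peripheral protein, so that is little reason to change the heating step.

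The comparison itself is also covered. Synchronizing the animals limits differences in stage, the total protein stain will show whether tubulin shifts in the mutant, and working in the linear range lets us interpret band ratios. Four independent batches give us a reasonable view of biological variation for deciding whether turnover experiments are worthwhile.

We can be confident going ahead with the usual protocol. We should load the cleared supernatant from each tube in sample buffer, using the same amount of total protein per lane, within the antibody's linear range, with both genotypes from each batch on the same gel. To match those amounts, we should use a protein assay that tolerates both SDS and DTT, since DTT interferes with ordinary BCA and this much SDS interferes with Bradford.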